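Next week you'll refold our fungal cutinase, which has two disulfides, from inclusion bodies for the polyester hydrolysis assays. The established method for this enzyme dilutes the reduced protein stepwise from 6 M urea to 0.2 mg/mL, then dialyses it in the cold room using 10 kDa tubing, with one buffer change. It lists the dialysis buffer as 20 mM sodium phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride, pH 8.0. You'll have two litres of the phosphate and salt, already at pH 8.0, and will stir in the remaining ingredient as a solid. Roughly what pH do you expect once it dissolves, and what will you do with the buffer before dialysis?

I'm adding the hydrochloride, so I won't get the strongly alkaline shift of arginine free base. Two litres at 50 mM needs 0.1 mol, or about 21.1 g. The carboxylate and guanidinium groups stay charged throughout this range, but the alpha-ammonium group arrives protonated and has a pKa near 9.0, so it will release some protons. I need to see whether the phosphate can absorb them.

At this ionic strength, the effective phosphate pKa is about 6.8 to 6.9. At pH 8.0, only about 1.3 mM of the 20 mM is dihydrogen phosphate. Falling to pH 7.6 raises that to about 3 mM, consuming 1.7 mM of protons. At pH 7.6, arginine is nearly 4% deprotonated, supplying about 1.9 mM. Those almost balance, so I expect roughly pH 7.6 at room temperature, perhaps slightly lower because of the added ionic strength.

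That drop matters because the protein starts reduced and must form two disulfides. Oxidation and reshuffling both go through thiolate, and losing 0.4 units cuts the thiolate fraction of a typical cysteine by a little over half. No redox pair is listed, so I presume the method relies on air oxidation. Since it is established for this enzyme, I have no reason to add one or to change the tubing or protein concentration, but I do need to deliver the specified pH.

Temperature also matters, because the amino pKa rises on cooling. Chilling will recover part of the drop, while a buffer corrected on the bench would overshoot in the cold. Even at room temperature, the correction takes only about 9 mmol of hydroxide, so the extra sodium and volume are negligible.

Using the buffer unadjusted risks slower, incomplete disulfide formation. I'll dissolve the arginine hydrochloride, chill the buffer, and bring it back to pH 8.0 with NaOH using a meter calibrated at that temperature, treating the buffer for the change the same way.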